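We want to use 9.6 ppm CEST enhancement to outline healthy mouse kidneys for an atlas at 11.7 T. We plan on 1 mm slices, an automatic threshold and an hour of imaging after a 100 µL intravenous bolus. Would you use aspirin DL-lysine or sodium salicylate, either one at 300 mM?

One of your candidates needs processing by the body before it can be seen. That sounds like a handicap, but a fast reaction imposes very little delay, and the unprocessed form may be better at reaching the target.

Aspirin becomes salicylate within minutes, well inside your hour. Choosing sodium salicylate to skip that step would leave less separation between kidney and background, and your threshold could trim away real tissue.

Take the aspirin DL-lysine. On the limited evidence available, it gives about 15% kidney contrast rather than 5%, and rises faster, apparently because delivery outweighs the need for activation. Prepare it fresh at 98 mg/mL in sterile water, and check tolerability, since your bolus carries around 240 mg/kg of aspirin. Collect baselines before injecting, confirm that muscle stays close to them, and draw the outlines from baseline-subtracted images averaged over the 30–40 minute peak.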